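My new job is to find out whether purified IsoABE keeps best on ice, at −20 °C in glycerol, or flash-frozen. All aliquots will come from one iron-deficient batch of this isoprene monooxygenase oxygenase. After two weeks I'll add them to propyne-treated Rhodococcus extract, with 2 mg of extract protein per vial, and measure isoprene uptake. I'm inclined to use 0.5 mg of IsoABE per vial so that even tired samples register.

That works out at 0.25 mg per mg, which is too much. About 0.1 mg per mg returns treated extract to its original rate, and 0.25 gives less. Spare IsoABE may be soaking up coupling protein, or iron-free molecules may be crowding active ones away from the partners. If more enzyme can mean less uptake, I can't read a faster vial as better preservation, and I could end up dismissing a perfectly good storage method.

I need a curve for the fresh batch and for each stored sample, with 0, 0.05, 0.2 and 0.5 mg per vial in duplicate. I'll use aliquots of a single extract, match extract and buffer volumes, and bring glycerol to the same level everywhere. Mock-treated extract goes into each session as the reference.

After subtracting the zero-dose rate, I'll calculate specific activity only where uptake is proportional to IsoABE, adding intermediate doses if needed. Retention is then stored specific activity divided by fresh.

I'll center the work on 0.2 mg per vial and recommend whichever condition retains most activity in the proportional range.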